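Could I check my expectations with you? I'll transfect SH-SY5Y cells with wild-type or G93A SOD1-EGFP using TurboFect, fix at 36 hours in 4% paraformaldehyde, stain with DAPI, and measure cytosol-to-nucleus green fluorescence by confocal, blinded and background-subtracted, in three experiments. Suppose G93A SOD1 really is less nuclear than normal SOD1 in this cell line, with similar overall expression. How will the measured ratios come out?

A newly made SOD1-EGFP molecule folds in the cytosol, may acquire its metals and dimerise, and then repeatedly encounters nuclear pores. The tag raises its mass from about 16 to 43 kDa, or about 86 kDa as a dimer, which slows passive passage. Could that keep both fusions out of the nucleus and erase the difference?

It would have to make entry slow relative to the many hours available. Pores have a graded size limit, so monomers can cross and dimers can leak in slowly, while division offers further opportunities for redistribution. By 36 hours, wild-type fusion should have an appreciable nuclear pool. Both constructs carry the same tag, so reversing their order would require a strong mutant-specific effect. EGFP may alter G93A folding somewhat, but it folds as a separate domain and leaves the destabilising substitution in place. A change in the size of the difference is more plausible than its disappearance.

At fixation, the soluble molecule is cross-linked within minutes, with no prior detergent extraction to wash it away. Any redistribution should be small and similar for both constructs. Bright mutant inclusions could inflate the cytosolic mean, but should be recognisable and can be excluded from measurements of diffuse signal.

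G93A should therefore give a higher cytosol-to-nucleus ratio than wild type. Wild type should appear in both compartments, while the mutant shows a relatively dimmer nucleus. The absolute ratios may differ from those of untagged SOD1, but the direction should hold.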